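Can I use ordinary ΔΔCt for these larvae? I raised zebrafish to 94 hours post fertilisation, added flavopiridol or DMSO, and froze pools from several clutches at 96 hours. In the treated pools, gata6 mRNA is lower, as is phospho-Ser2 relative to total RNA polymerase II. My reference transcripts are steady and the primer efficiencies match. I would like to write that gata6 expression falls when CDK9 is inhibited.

Best answer: Comparing treated and control at a single endpoint is standard, and it can mislead after a day or more of exposure, when phosphorylation may have recovered or transcripts rebounded. Your larvae, however, spent just two hours in the drug. You already have an early sample, with inhibition confirmed.

Go ahead. Subtract reference Ct from gata6 Ct, subtract the matching DMSO value, and report 2^(−ΔΔCt), using clutches as replicates. Your reading is sound. Name flavopiridol in the sentence, since it also inhibits other kinases.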